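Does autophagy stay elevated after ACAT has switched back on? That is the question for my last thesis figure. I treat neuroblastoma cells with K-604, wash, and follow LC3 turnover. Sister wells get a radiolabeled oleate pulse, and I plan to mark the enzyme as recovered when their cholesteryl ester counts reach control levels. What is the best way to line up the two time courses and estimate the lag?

Your recovery mark would come too early, inflating the lag. Cholesterol accumulates beside inhibited ACAT, so partly recovered enzyme can match control labeling and then overshoot it.

Instead, lyse sister wells at each time using 2.5% CHAPS and 1 M KCl. Reconstitute in ten volumes of taurocholate-phosphatidylcholine micelles with excess cholesterol (1.8 mM), add radiolabeled oleoyl-CoA, and count the ester made in ten minutes at 37°C. Residual K-604 inhibition remains measurable this way. Plot activity per milligram against time, relative to matched vehicle, and measure your autophagy lag from that curve.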